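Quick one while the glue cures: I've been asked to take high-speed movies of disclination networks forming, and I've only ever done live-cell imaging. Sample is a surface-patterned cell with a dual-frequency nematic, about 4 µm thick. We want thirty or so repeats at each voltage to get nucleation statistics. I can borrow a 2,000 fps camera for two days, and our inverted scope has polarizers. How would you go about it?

I'd automate a reset, trigger and record cycle, and debug it on your usual camera before the loan starts. Ask the cell's owner for the crossover frequency, safe voltage, and waveforms that write and erase the network. Frequencies below crossover stand the molecules up, and those above lay them down. Use AC only, since DC degrades the cell.

Start with a strain-free 10× or 20× objective, crossed polarizers, and the DIC prisms and phase rings out. If the pattern obscures the lines, try removing the analyzer and closing the condenser a little. Use a bright, flicker-free LED with a red or amber filter, because blue light can rewrite some alignment layers. Begin at 2,000 fps with 100 to 200 µs exposures, then slow down if formation takes hundreds of milliseconds.

Have the function generator trigger the camera at the switch that starts formation, keeping about 50 pre-trigger frames. Keep the lead-in identical, since writing straight after low-frequency drive can give a different network than writing from rest. Check the voltage at the cell with an oscilloscope. Hold the temperature within a few tenths of a degree, since the crossover is very sensitive to it, and keep high-frequency bursts short to limit heating.

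The reset matters most, because surviving defects seed the next network and masquerade as nucleation. Low frequency alone can let the network partly return, so first sweep down through crossover, where the molecules' orientation fluctuates strongly and disrupts the lines. For a 1.7 kHz crossover, try 5 to 1 kHz at 8 Vrms over tens of seconds, hold at 1 kHz until clear, then switch off. Confirm over several cycles that the cell stays clear at zero field, looking without polarizers too. If it doesn't, slow the sweep, or warm the cell above the clearing point and cool slowly, allowing extra time for this.

Spend the first morning finding the voltages between rare and immediate nucleation, then choose six to eight. Take your thirty repeats in shuffled order, revisiting one reference voltage to catch drift. Keep runs where nothing forms, since they count in the statistics, and record positions as well as times, because recurring sites suggest surface flaws. Use day two for other areas and gaps in the data.

Downloading may be your bottleneck. One second at one megapixel and 8 bits is 2 GB, so crop the frame and bring a fast SSD. Image a stage micrometer before returning the camera.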